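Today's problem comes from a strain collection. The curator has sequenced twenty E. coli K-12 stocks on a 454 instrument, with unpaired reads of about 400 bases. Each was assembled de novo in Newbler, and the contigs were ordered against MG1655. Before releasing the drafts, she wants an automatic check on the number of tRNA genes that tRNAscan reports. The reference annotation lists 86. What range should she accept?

She should centre the range on about 46, because a good draft of this kind holds only about half the tRNA genes.

Think about where those genes sit. Many are in tandem arrays or rRNA operons, and a repeat longer than a read breaks the contig. You might suppose that each array would collapse, leaving one copy of each gene. In fact the whole array tends to drop out, and most operon tRNAs disappear as well. Ordering can add to the loss by discarding contigs too short to place. So even a target with the duplicates subtracted is too high.

Here is the procedure. First, take 39 to 53 as a provisional window for K-12. It is a reasonable margin for one strain background and one pipeline, and it has not been validated.

Second, for any other genome, list the reference tRNAs in rRNA operons and in repetitive arrays about a read long or longer. Subtract every one of them from the total, keeping no representatives. A few will survive, so the answer is approximate.

Third, refine that list by seeing which loci coincide with your contig breaks.

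Fourth, put several trusted assemblies through identical processing and move the centre to their median. State whether you scan all contigs or only the ordered sequence. Run the same predictor on the reference too, so that annotation differences are not mistaken for losses.

Fifth, align any outlier to the reference before resequencing it. Genes missing at shared repeat breaks are expected, while an isolated tRNA missing from unique sequence needs investigating.

Would deeper sequencing help? It would not, because additional reads are no longer than the first ones. Judge depth by contig number instead, and remember that normal genome length and coding gene counts do not imply complete tRNA recovery. Recalibrate for paired reads or another assembler, and expect nearly all 86 once reads span the repeats.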